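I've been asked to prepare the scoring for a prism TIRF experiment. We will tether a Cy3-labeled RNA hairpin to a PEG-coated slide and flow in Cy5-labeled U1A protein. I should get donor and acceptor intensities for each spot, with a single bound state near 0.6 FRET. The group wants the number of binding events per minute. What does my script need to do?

Binding within FRET range dims the donor as it brightens the acceptor. A midpoint cutoff on A/(A + D) doesn't enforce that, since extra acceptor light alone raises the ratio. Such wandering occurs with S15 and ribosomal RNA in zero-mode waveguides, so I should look for it on our slides.

Wherever the acceptor drifts over a flat donor, I'll cut out donor blinks and bleaching, take the upper donor plateau's median as D0, and compute M = A × (D − D0)². Each trace gets one threshold above noise. My first try will be an eighth to a quarter of bound M, read where stray light is faintest. Then I'll check event edges for opposing steps.

M is usable for S15, without demonstrated gains in accuracy over hand adjustment, and I can't assume it transfers. I'll score traces both ways, including the waviest, and run a donor-labeled nonbinding hairpin at our working protein concentration. Events there would send me back to blinking, D0 and the threshold. If the scores agree, I'll keep the midpoint. If its calls lack donor drops, I'll use M.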